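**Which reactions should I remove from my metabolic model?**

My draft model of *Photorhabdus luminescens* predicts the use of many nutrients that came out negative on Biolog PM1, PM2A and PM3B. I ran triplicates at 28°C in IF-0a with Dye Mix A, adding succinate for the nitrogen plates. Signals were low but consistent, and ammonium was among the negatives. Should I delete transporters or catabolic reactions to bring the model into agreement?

**Best answer**

Delete nothing until you have repeated the plates in a different fluid. IF-0a is reported to inhibit both growth and respiration in *Photorhabdus*, and replicates would all share the resulting false negatives. Tested strains also could not use inorganic nitrogen. Your ammonium result may therefore be real, and your carbon plates need organic nitrogen.

1. Make sterile, ammonium-free M9 with 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8. Include Dye Mix A at 1×.
2. Check it against IF-0a at equal dye and cell density, with mannose and Casamino Acids in both. Poorer color in IF-0a points to the fluid. This check matters because the evidence is limited to one laboratory, and the size of the effect is unknown.
3. For PM1 and PM2A, start with 0.05% w/v Casamino Acids. They also supply carbon, so titrate to the lowest level giving strong color with mannose and little without it.
4. For PM3B, use 20 mM D-mannose and no Casamino Acids. Confirm that glutamine or glutamate gives more signal than no nitrogen. Neither mix needs vitamins at 28°C.
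5. Swab 48-hour colonies from LB agar into the appropriate mix to reach 85% transmittance. Add 0.12 mL of this to 11.88 mL of the same mix for each plate. This dilution and the choice of mannose are workable, though not proven optimal.
6. Load triplicate plates with 100 µL per well. Read them every 15 minutes for 48 hours at 28°C.
7. Call a substrate positive only if its replicate curves consistently exceed the plate's negative control.

Then revisit the mismatches that remain. The dye reports respiration, so confirm growth separately before requiring the model to make biomass from a substrate.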